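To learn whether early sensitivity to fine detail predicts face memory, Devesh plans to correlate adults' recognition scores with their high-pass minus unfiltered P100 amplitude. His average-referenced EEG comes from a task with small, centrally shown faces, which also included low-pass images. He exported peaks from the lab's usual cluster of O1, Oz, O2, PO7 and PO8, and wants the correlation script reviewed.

The difference score needs attention first. High-pass responses can be negative at O1, Oz and O2, so his cluster may cancel opposite voltages in one condition alone. An all-condition average can disguise that. Findings vary, so he should inspect each condition's polarity at all five sites, then rescore everything at PO7 and PO8, provided both stay positive. Labs find no consistent ordering of high-pass amplitude or latency against other faces. He should presume none and use one window enclosing every peak, beyond 140 ms if necessary, before correlating anything with memory.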